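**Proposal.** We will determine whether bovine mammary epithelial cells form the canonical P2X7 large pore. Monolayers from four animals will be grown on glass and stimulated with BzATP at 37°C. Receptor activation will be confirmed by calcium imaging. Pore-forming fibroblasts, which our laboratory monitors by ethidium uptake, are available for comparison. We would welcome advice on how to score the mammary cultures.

**Review.** Your aim concerns a demanding function, whereas the readouts at hand register only its beginnings. Early signs can be intact when a later requirement fails, so relying on them biases the answer towards yes. Pancreatic precursors made from stem cells, for example, can display the accepted markers and still produce few insulin-making cells, possibly because their patterning is off.

Here calcium influx and ethidium entry are the accepted markers, and admitting large cations is the performance that counts. Carrying over the fibroblast routine could assign the pore to cells with much more limited permeability. I don't know that mammary cells behave this way, but one corneal epithelial line does, equalling a pore-forming control in ethidium-positive fraction while excluding TO-PRO-3.

Since ethidium alone cannot support your claim, please specify both ethidium bromide and TO-PRO-3 (394 and 671 Da as salts). Run each on both cell types with vehicle, agonist, and agonist plus selective antagonist. Image at intervals of a few seconds for at least 20 minutes, omit shedding cells, and compare onset times alongside percentages. State in advance that a positive finding requires antagonist-sensitive uptake of both dyes, and that exclusion of TO-PRO-3 counts only if the fibroblasts admit it.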